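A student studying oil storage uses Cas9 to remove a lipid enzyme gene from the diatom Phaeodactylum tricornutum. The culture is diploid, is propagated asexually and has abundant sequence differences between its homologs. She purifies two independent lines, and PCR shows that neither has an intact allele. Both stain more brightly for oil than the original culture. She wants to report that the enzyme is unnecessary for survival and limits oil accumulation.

**1. Why are two matching lines insufficient?**

Both may have lost heterozygosity across much of a chromosome. Cas9 editing can cause this repeatedly, and a damaging deletion can favor such cells. The resulting homozygous variants might explain survival, staining or both. PCR at the gene cannot tell.

**2. What should she measure?**

She should sequence both lines, their immediate parent, one-allele mutants and unrelated Cas9 lines. At the parent's heterozygous positions, she plots alternate reads / all reads across the genome, seeking blocks where 0.5 becomes 0 or 1. Copy number, 2 × depth per 500-base window / median nuclear depth, shows whether DNA was also lost. Blocks equally frequent in controls implicate the procedure, while blocks unique to nulls suggest selection, particularly if the same haplotype remains.

**3. What can she claim if both lines have large blocks?**

She can say only that they live in that changed background. Restoring the gene in each line tests its effect on oil there. Whether the parent needs it requires switching off a covering copy in confirmed heterozygous cells and sequencing any survivors.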